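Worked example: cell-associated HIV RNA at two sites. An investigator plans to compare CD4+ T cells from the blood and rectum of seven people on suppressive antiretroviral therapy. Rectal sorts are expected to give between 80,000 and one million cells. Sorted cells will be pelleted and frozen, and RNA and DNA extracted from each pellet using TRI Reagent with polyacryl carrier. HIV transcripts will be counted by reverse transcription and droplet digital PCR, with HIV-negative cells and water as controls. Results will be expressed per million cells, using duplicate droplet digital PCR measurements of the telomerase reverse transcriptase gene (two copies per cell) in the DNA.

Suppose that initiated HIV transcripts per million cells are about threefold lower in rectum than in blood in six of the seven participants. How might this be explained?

I'm looking at RNA from one phase of an extraction divided by a cell count from another, so I first wonder whether recovery could produce the difference. DNA recovery from TRI Reagent can be incomplete and variable. To make rectum look threefold lower, though, rectal samples would need to yield three times more DNA relative to RNA than blood does, in six people. The rectal pellets are probably the smaller ones, and if they lose more DNA, I would undercount their cells and overestimate their transcripts per cell. That works against the observation. Carrier limits RNA loss, and even 80,000 cells contain about 160,000 copies of the reference gene, which is ample. I expect scatter rather than a consistent threefold artefact, and comparing the DNA-derived counts with sorter counts would reveal a large imbalance.

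Then I ask whether rectum simply has fewer infected cells, since transcripts per million cells reflect both infection frequency and output per provirus. It would need about a third as many proviruses per cell. On suppressive therapy, however, rectal CD4+ T cells generally carry at least as much HIV DNA as blood cells, and often more.

My likeliest explanation is therefore less HIV transcription initiation per provirus in rectal cells, through a larger silent fraction or lower output from active proviruses. Tissue-resident cell states, local signals or repressive chromatin could underlie this, although faster RNA turnover could also contribute. I would measure HIV DNA in the same extracts, expecting the gap per provirus to be threefold or greater.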